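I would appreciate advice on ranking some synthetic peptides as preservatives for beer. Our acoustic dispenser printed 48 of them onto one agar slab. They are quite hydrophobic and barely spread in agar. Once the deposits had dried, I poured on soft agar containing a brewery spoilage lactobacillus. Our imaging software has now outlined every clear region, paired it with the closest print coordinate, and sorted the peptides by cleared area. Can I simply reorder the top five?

A peptide that barely diffuses can still travel a long way if it lies on the surface when liquid agar passes over it. It may leave a trail or separate islands of inhibition. Your top five could therefore include inactive peptides that happened to lie downstream of an active one.

Return to the raw photograph and add the print coordinates and pouring direction. Note clearing at deposits, trails, and islands separately. Keep oddly shaped regions, but discard the software's assignments, and treat any deposit they overlap as undecided.

Next, print each candidate alone on a separate plate, with a solvent-only plate for comparison. Include all 48 if you cannot trace the sources. Accept those that inhibit repeatedly, even when the pattern changes. Transport by pouring is an interpretation with little direct evidence, so reverse the pour on duplicates and see whether the trails reverse too.

Finally, titrate the confirmed peptides in broth with matching solvent controls. Base your order on the lowest inhibitory concentrations, since cleared area can exaggerate potency.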